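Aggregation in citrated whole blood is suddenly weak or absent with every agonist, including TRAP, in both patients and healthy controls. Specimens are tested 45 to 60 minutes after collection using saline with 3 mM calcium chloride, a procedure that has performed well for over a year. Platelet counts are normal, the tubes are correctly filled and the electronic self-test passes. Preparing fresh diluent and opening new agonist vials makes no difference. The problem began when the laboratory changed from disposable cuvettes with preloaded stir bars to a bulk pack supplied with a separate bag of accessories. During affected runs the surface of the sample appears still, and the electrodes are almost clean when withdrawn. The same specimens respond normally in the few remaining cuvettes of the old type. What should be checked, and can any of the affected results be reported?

The new cuvettes are almost certainly being run without stir bars, which are probably in the accessory bag. Without stirring, platelets are not carried to the electrodes, which explains the still surface, clean wires and failure with every agonist. The electronic self-test does not check sample mixing.

Look inside an unused cuvette, add one bar of the specified type and confirm that it spins. Then test one healthy specimen with TRAP in an old cuvette and in new ones with and without a bar. Recovery with the bar settles it. If bars are already being added, check that they match the old ones and that the cuvettes sit fully down in the wells. If mixing still fails, quarantine the pack and order the preloaded type, saving those remaining for urgent work.

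None of the affected results can be reported, including any that look plausible. Review every run since the changeover, withdraw issued results and tell the requesting clinicians, since these could have been read as drug effect or a platelet disorder. Retest specimens still within the validated window, usually three hours, and recollect the rest. Results from old cuvettes with acceptable controls stand.

Before resuming, compare both cuvette types on a few donors with each agonist, record the nonconformance and add a visible stirring check to the procedure.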